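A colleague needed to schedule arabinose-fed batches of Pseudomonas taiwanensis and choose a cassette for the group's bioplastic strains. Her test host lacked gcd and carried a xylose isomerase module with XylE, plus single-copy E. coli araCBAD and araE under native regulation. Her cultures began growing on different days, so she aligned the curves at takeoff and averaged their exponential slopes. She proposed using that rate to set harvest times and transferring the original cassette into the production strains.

Both proposals assume that the cells that grew still carried the cassette as designed. Aligning the curves hid the best reason to doubt this. Late, uneven takeoff suggests selection of mutants, so the production strains could inherit the delay while their schedule rests on another genotype's rate.

The probable culprit is araE, which can hamper arabinose growth in this host despite its single copy and native promoter. With araCBAD alone, the host can grow well. She should investigate that burden before trying to shorten batches with more transport or expression.

She should first retest colonies from separate late cultures and sequence the prompt growers, looking for recurring stops or frameshifts. If these fall in araE, she should build the unevolved parent with araCBAD only and confirm that it reproduces their lag and rate. Findings vary among laboratories, which makes this confirmation necessary before transfer.

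She can then move the verified module and measure each production strain. While growth remains exponential, the time to a target density is approximately lag + ln(target OD/starting OD)/rate.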